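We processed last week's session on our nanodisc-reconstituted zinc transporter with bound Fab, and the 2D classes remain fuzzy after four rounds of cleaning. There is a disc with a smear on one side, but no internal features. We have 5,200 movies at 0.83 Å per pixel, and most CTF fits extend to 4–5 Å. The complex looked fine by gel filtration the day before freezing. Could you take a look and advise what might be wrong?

My best bet, without seeing the data, is that the smear is a Fab moving too much to guide alignment. I'd consider three causes, in this order:

1. The Fab binds a flexible epitope. Re-extract at about 3.3 Å per pixel in a 280 Å box, and classify with 100–200 classes and 40 iterations, also trying particles recentered on the smear. A sharp Fab beside a blurred disc supports flexibility, as does strong binding on a denaturing western. The fix is another Fab against a conformational epitope.

2. The ice is too thick. Your CTF fits are marginal for a small target, so process the best 10–20% of micrographs separately. If features appear, blot 1–2 seconds longer and collect where fits approach 3 Å.

3. Many discs lack an intact complex, which gel filtration can miss. Check the peak by SDS-PAGE and negative stain. If many discs are bare there, repurify through the transporter's tag and add a 1.5-fold Fab excess. If they look good, suspect freezing damage and try graphene oxide.

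Start with the reprocessing, using your original picks, since repeated 2D cleaning can discard good particles. Also try three or four ab initio classes with an initial resolution of 9 Å. If nothing sharpens, screen a smaller nanodisc or detergent before booking another full session.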